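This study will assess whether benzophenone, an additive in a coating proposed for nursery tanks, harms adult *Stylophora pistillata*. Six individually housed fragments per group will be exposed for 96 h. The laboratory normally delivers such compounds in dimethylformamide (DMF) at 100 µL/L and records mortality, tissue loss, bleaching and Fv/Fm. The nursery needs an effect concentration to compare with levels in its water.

The primary analysis will use solvent-free exposures. In *Montipora digitata*, DMF below our routine dose can trigger mesenterial filament ejection that our usual endpoints miss. That evidence is narrow and may not extend to *Stylophora*, but a normal-looking solvent control cannot settle the question.

Excess benzophenone will be stirred in seawater, in glass, at test temperature for at least 48 h. After settling for at least an hour, the clear central 80% will be withdrawn by glass pipette and diluted. Solutions will be renewed at 48 h, or sooner if analysis shows losses above 20%. Measured means will replace nominal concentrations when recovery lies outside 80–120%. We will report the lower of the bleaching EC50 and the LC50.

Any run requiring DMF will use a uniform dose of about 6 µL/L or less, with seawater and solvent controls. We will count fragments showing ejected digestive filaments or deeply retracted polyps under a stereomicroscope. If either count is higher in solvent controls, we will flag the run as potentially confounded and reduce the DMF.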